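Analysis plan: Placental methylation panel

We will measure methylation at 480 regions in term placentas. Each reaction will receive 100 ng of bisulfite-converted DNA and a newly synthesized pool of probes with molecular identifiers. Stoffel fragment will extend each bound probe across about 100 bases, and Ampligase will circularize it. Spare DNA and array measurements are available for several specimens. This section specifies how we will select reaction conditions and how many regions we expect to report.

Our starting condition will be 50 nM dNTPs with a 16-hour fill at 50 °C. We will not set the concentration from polymerase Km, because correct circles compete with empty and chimeric products, and extra dNTP can reduce the share carrying inserts. Maximum demand, calculated as genome copies × targets × gap length, is about 2.4 fmol, well below the 125 fmol in 25 µL at 5 nM.

Support for low concentrations is limited and varies between laboratories. We will therefore check the complete panel at 5, 50 and 500 nM, crossed with 50 and 53 °C.

All six libraries will be sequenced, since empty circles inflate yield. Reads will be classed as insert-containing, empty (fewer than five bases between arms) or unrelated, and mismatched arm pairs will be flagged. Among conditions with high insert fractions, we will adopt the one bringing the most regions to 20 reads at equal sequencing depth.

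Methylation will be calculated after collapsing identifiers and compared with the arrays. We anticipate roughly 240 usable regions. Essential regions that fail will move to multiplex amplicon sequencing.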